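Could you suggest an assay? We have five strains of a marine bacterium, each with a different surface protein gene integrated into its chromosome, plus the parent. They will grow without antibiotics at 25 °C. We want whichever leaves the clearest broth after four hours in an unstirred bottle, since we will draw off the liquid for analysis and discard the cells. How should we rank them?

Plasmid loss would be the usual concern without antibiotics, but your genes are chromosomal.

The natural assay is settling, which registers stickiness only if further steps follow, and tests like that pass over some real positives. A protein might bind cells firmly once they are pressed together, yet never gather them out of suspension, and so be called non-adhesive.

One of your five may well behave that way, but it couldn't change your choice. You want broth that clears on standing, and a strain that stays suspended fails that purpose however well it coheres when packed.

Use ordinary settling. Stand the cultures in your working bottles at harvest density, and read OD600 at draw-off depth at the start and at four hours. Repeat with three independent cultures, and take the strain with the lowest final reading.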